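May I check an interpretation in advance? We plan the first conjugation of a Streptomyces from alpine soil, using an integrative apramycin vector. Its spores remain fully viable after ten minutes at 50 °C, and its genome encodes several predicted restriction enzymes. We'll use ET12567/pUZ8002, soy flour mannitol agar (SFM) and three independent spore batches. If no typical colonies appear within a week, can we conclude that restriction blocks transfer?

Killing the spores with heat would be the first suspicion for many, but your viability figures exclude it.

The difficulty is that you would be assigning a property to the organism from its behaviour in a single, untried setting. Without any condition known to work, a barrier inside the cell looks just like an unsuitable procedure, and independent batches will reproduce either faithfully.

Your setting includes SFM, on which a conjugable isolate can grow without producing one exconjugant. The reason hasn't been established. Predicted restriction genes are common and would make a persuasive story, so you could embark on a long effort to evade enzymes that were never the obstacle. Counting only typical colonies at one week also tilts you towards a false negative.

Because the mating agar can determine the whole outcome, put casein starch agar next to SFM from the outset, adding 10 mM MgCl₂ to each. Support for it is limited, but colonies there would show that there is no absolute barrier. Try S17-1 on both as well. Not every isolate restricts methylated DNA, and this methylating donor can give upwards of ten times as many exconjugants.

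Incubate for no less than ten days, and save late colonies that are shiny or lack spores. Restreak them on selective agar with no added magnesium or calcium, where true exconjugants should regain their normal look. Then amplify both junctions and check that the empty attachment site is gone.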